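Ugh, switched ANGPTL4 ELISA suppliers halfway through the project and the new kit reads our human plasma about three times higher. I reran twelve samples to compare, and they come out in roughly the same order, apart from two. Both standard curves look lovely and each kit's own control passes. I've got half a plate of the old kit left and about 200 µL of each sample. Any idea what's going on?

Most likely the kits are calibrated differently. Suppliers use different recombinant standards, and each control only checks its own kit. The two outliers may reflect a second difference: ANGPTL4 circulates as full-length protein and cleaved fragments, which antibody pairs detect differently. Interference, such as heterophilic antibodies, or a simple pipetting error could also explain those two.

Ask both suppliers which region their antibodies recognise and what their standard is. Then run each standard in the other kit. If the new kit reads the old standard about threefold high, calibration explains it, though a fragment standard may go undetected.

Your 48 old wells will cover duplicates of the curve and blank (16), the new standard at two dilutions (4), both outliers and two typical samples at three dilutions (24), and the kit control and a plasma pool (4). Mirror this on the new kit, checking volumes first. Outliers that fall into line were probably handling errors, poor dilution linearity suggests interference, and a persistent, linear discrepancy suggests different forms.

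Ideally, finish with the old kit or remeasure everything with the new one. Otherwise, buy one more old kit, bridge 30 to 40 samples by Deming regression, and include kit in your analysis. I wouldn't simply divide by three while two of twelve disagree.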